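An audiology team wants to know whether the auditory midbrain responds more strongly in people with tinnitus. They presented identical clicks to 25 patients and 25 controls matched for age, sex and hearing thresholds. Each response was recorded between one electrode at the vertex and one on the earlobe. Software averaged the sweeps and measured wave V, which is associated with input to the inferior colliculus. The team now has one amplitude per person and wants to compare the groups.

Start with how each number arises. Sweep k records x_k(t) = s(t) + e_k(t), a repeatable response plus noise. Averaging N sweeps preserves s(t) while dividing the standard deviation of independent noise by √N. The peak-to-trough height then estimates that person's amplitude.

An fMRI amplitude would involve another operation: outlining the colliculus and averaging selected voxels. That adds an outline-dependent term b, making the expected group difference Δ + mean(b in patients) − mean(b in controls). Those terms need not cancel, so an increase seen with hand tracings and top voxels can vanish with a template and fixed voxels. There, one would vary outline and selection separately.

Here the signal comes from a fixed electrode pair. Nobody draws a boundary or chooses voxels, so b never enters, and the ordinary comparison applies.

Calculate D = m₁ − m₂ from the group means. Variances of independent means add, giving SE = √(s₁²/25 + s₂²/25), where s₁ and s₂ are the groups' standard deviations. Report D ± t × SE, using the critical t for Welch's degrees of freedom, as the difference in wave V amplitude.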